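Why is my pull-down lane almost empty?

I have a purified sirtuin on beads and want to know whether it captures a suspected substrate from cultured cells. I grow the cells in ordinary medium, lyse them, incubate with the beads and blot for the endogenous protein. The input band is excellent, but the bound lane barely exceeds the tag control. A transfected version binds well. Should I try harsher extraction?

Best answer: Your input shows that extraction works, but it cannot show whether the protein still carries the acyl group your bait recognizes. Cellular sirtuins may have removed it, leaving a product that binds weakly. Overexpression may overwhelm those enzymes, so the transfected result does not validate your endogenous sample.

Make the change while the cells are alive. Give them 10 mM nicotinamide for 24 hours before harvest, and give matched dishes vehicle. Inhibitor added at lysis cannot replace a group already lost. Adjust the exposure according to viability and the protein's abundance and acylation.

Incubate about 500 µg of each lysate with 30 µg of bait overnight at 4°C without added NAD⁺, including tag-only controls. Wash five times, blot, and divide each bound signal by its own input. Expect a higher ratio after treatment if missing acylation was the obstacle.

Support for this comes from one enzyme and substrate pair, so immunoprecipitate your protein and check several acyl marks yourself. Even with better capture, calling it a substrate requires a direct deacylation assay.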